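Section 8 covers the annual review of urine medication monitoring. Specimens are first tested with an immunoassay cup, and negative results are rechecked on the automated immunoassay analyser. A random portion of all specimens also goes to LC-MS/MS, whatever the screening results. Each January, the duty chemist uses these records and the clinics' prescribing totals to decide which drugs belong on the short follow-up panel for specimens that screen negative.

1. Calculate a separate double-miss rate for every drug. Among randomly referred specimens positive by LC-MS/MS, count those caught by the cup (C), caught only by the analyser (A), and missed by both (M), then take M/(C+A+M). Antibodies recognise drugs unequally, so a seldom prescribed drug can dominate the misses.

2. Calculate A/(A+M) for each drug as well. This reveals whether the analyser covers the cup's blind spots or shares them, which a pooled sensitivity conceals.

3. Verify the counts against the original cup readings, excluding controls. Results amended later credit the cup with the analyser's detections.

4. Multiply each double-miss rate by the drug's expected prevalence, and scale the products to sum to one. Select the panel from this ranking, since prescribing totals alone favour drugs that the screens may already catch.

5. Confirm that rescued, missed and drug-free specimens together equal the cup-negative specimens reviewed. A mismatch points to lost or duplicated records.

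6. Include earlier years with the same kits when confidence intervals leave the order uncertain, because a handful of misses gives an unstable ranking.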